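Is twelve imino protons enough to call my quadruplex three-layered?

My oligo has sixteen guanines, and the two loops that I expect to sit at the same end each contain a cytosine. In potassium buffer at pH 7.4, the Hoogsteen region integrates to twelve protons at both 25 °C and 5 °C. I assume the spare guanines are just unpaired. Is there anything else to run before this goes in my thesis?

Those two cytosines at the same end matter, because they could pair on top of a quartet. As such a pair switches between protonated and neutral forms, it can smear out all four neighboring iminos, leaving four layers looking like three. Your 5 °C spectrum doesn't rule this out, since even subzero temperatures may not slow the loops enough.

Keep the sample folded and change only its pH. Collect 25 °C spectra at roughly 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Don't reheat it, as that reshuffles the conformers.

Look for imino intensity that grows in, most likely below pH 6, while the aromatic pattern and conformer ratios hold. If a whole new pattern appears, suspect refolding and don't transfer that count to pH 7.4.

In the fullest spectrum, divide one conformer's summed Hoogsteen imino area by its average resolved one-proton area, then by four. Integrate, because one recovered peak could hold four protons. Verify the layers through cyclic H1–H8 NOEs.

This behavior is sparsely documented, so your spare guanines may really be unpaired.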